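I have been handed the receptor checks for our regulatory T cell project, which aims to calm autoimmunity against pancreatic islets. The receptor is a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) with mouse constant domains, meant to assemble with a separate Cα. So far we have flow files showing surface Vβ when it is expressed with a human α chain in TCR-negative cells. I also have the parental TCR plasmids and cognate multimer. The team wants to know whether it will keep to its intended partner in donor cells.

Those files cannot tell me, because almost any α will rescue the scTCR if neither has an alternative. In donor cells, β will capture α while Cα competes for the scTCR. Restoring that competition matters most, since β alone can lower the signal severalfold.

First I need a silenced copy with a CDR3α point mutation. With Cα, it must reach the surface but fail to bind multimer. If intact parental α restores binding, its Vα has replaced mine, the kind of swap that could create new specificities. The unsilenced receptor could bind just by borrowing that chain's Cα.

I will run both versions in replicate in TCR-negative cells:

1. The scTCR alone sets background.
2. The scTCR plus Cα shows intended assembly.
3. The scTCR plus α shows uncontested rescue.
4. The scTCR plus α and full-length β shows contested mispairing.
5. The scTCR plus α and Cα, with and without β, shows surviving intended binding.

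Because α chains differ in strength, I need the parental one and several unrelated human ones. Mouse or murinized versions would exaggerate pairing with mouse Cβ. My β must be nonparental and from another Vβ family, to avoid rebuilding the original receptor or confusing the stain.

I will read the scTCR's Vβ and multimer. CD3 cannot identify mispairing once αβ receptors form, nor can Vβ once Cα is present. From Vβ fluorescence I will calculate (mixture 4 − mixture 1)/(mixture 2 − mixture 1). I want a low value, little restored binding, and strong unsilenced binding in mixture 5. The index is unvalidated and has no cutoff, so replicate variation is my yardstick.

Cell lines can miss residual replacement, so I will confirm in primary T cells, comparing silenced scTCR plus parental α against silenced scTCR plus Cα. Functional tests need both titrated peptide and processed antigen, because saturating peptide magnifies the effect.

If replacement persists, I will try a disulfide between Vα and the linker's C-terminal end, though Cα borrowing may remain. The evidence for this approach is thin, and passing would not establish clinical safety.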